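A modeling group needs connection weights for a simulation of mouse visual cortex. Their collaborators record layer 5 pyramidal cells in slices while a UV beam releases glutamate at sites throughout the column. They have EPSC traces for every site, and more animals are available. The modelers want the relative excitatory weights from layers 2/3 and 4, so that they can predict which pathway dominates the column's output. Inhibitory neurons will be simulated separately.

Start with what one flash measures. Suppose it could evoke N excitatory spikes in a layer, each contributing an average current w to the recorded cell, counting unconnected neurons as zero.

The flash also excites parvalbumin (PV) interneurons. They fire sooner and apparently suppress some of those spikes, leaving a fraction f. The measured input is therefore

M = f × N × w.

Clamping at chloride reversal leaves f untouched, since the loss occurs in presynaptic cells. Because f varies by layer and can be around two thirds, it does not cancel between pathways. Treating M/N as the weight would count inhibition twice, once there and once in the simulated interneurons. GABA-A blockade causes epileptiform activity, so f must be pushed toward one more selectively.

1. Inject PV-Cre mice with Cre-dependent eNpHR3.0 virus, wait 2–4 weeks, and verify expression throughout the grid.
2. Record near −60 mV with cesium gluconate, in room-temperature ACSF containing 2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate and 50 µM D-AP5.
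3. Begin with 355 nm, 50 mW flashes of 0.3–0.8 ms, visiting sites 100 µm apart pseudorandomly every 5 seconds.
4. Map each cell with and without full-field 593 nm light spanning −7 to +60 ms, at an intensity that eliminates evoked spikes in cell-attached PV recordings.
5. Calculate M as the summed amplitude of EPSCs starting at 3–25 ms, minus spontaneous rate × mean amplitude × 22 ms.
6. Confirm that silencing reduces early IPSCs at −5 mV and that EPSC rates settle within roughly 10 ms. Longer elevations suggest polysynaptic input.
7. Estimate each layer's spike count under the same yellow light, giving w ≈ M(silenced)/N(silenced).

Supply these weights with each layer's silenced-to-control ratio. The mechanism is inferred from limited evidence, so those ratios are your local test. Remaining inhibition and severed axons keep the maps lower bounds.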